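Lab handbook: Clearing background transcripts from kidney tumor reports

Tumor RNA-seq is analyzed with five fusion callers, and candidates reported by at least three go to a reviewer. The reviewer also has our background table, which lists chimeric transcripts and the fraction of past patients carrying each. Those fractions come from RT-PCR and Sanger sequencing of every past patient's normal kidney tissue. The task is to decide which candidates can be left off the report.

Most people would simply look up each candidate and remove the common ones, and that is correct here. A lookup misleads when its frequencies come from merged caller outputs, where one program's false calls can make a driver seem commonplace. Our frequencies were measured at the bench, so no caller can have inflated them.

1. Convert candidate gene names to the symbols used in the table, because aliases hide matches.

2. Compare orientation and junction position with the table entry, since the bench result applies to the transcript that was assayed.

3. Remove matching candidates found in more than 10% of past patients. A transcript confirmed that often in normal kidney is very unlikely to be a tumor driver.

4. Refer any known pathogenic pair to the pathologist regardless of its frequency, because missing one could affect care.

5. Review the read evidence for everything left. Absence from the table does not establish that a call is real.

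6. Rerun confirmed positive cases whenever the table changes, to check that their drivers still reach the report.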